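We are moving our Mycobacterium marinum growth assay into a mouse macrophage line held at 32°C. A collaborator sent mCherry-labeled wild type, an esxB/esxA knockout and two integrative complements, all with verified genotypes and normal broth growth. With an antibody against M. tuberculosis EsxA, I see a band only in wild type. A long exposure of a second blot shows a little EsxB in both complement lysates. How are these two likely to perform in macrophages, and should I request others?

Use the two you have. My working prediction is that both will grow much more like wild type than like the knockout. Intracellular growth appears to need very little EsxA, and an antibody raised against the M. tuberculosis protein may miss that little while detecting wild type easily. The faint EsxB is encouraging, since the genes are expressed together. Serial dilutions of wild-type lysate will show how much protein could be hiding in a blank lane.

Support for this prediction is slim and comes mainly from amoebae, with similar indications in mammalian cells, so confirm it in your line. Run all four strains together under your macrophage conditions on at least three separate occasions. Check that initial loads match, and fix an endpoint beforehand at which the monolayers should still be intact. Convert mCherry readings to fold changes, then report (complement − knockout)/(wild type − knockout) for both clones. Repeated values near one establish restored growth, although they do not establish normal secretion. Should rescue fail, test for the lipid PDIM by thin-layer chromatography.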